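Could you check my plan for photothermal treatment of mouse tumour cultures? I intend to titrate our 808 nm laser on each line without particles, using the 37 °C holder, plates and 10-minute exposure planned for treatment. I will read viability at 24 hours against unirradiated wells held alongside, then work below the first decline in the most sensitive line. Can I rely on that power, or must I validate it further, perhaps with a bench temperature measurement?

Yes, you can rely on it for those lines in that setup. Your plan directly tests whether the laser alone reduces viability under treatment conditions. A bench measurement would add no assurance: power that warms medium by only about 2 °C and spares cells at room temperature does harm certain mouse tumour cultures at 37 °C. A different line, heater or beam would need its own titration. For the present work, adopt the power your warm titration gives you, and include laser-only wells in every treatment run.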